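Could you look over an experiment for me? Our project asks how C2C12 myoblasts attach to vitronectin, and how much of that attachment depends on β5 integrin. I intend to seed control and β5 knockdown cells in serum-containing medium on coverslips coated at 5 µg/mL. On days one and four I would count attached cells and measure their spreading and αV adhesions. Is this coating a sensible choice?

Yes, it is. The coating becomes a concern when someone needs large αVβ5 networks from a short culture. On vitronectin, serum-grown myoblasts have those by about ten days, so an early fixation risks missing them, and fibrillar collagen I is the better bet. Your question, though, is about attachment to vitronectin itself. Cells on collagen would tell you about a different substrate.

Coat all the coverslips at 5 µg/mL, confirm the knockdown, and seed both groups at the same density. At each time point, rinse them identically, fix, and stain for αV and vinculin. Count the attached cells in fields chosen without looking at the staining, then measure cell area and adhesion area using the same settings for both groups. Vinculin will tell you which αV structures are focal adhesions.

In the controls, expect focal adhesions on day one and small plaques around day four. If you see no large networks by then, that doesn't mean the coating has failed. Keep the vitronectin and run the comparison as you planned.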